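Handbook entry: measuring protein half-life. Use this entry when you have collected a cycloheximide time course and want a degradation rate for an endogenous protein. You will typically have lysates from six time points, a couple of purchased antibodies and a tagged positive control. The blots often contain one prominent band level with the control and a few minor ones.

Establish which band to measure first, or you may fit another protein's decay.

1. **Test every band against depletion.** Blot equally loaded parental and verified knockout or knockdown lysates with each antibody. This matters most because an abundant off-target can dominate while your protein is a minor band beneath it.
2. **Include an antibody to a nonoverlapping region.** Products raised against the same stretch can share cross-reactions, regardless of brand.
3. **Run untagged, tagged and empty-vector transfections, probing for the protein.** Tags can retard migration beyond their mass and align the control with the wrong band. How often this happens is poorly established, so check your construct.
4. **Select the band that weakens with all antibodies and matches the untagged product.** If none does, withhold the half-life, since its owner is unknown.
5. **Fit that band alone.** For first-order decay, plot ln(signal/initial signal) against time. The slope is −k, and the half-life is ln(2)/k.

Skip to step 5 if a verified knockout already identifies the band with this antibody in these cells.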